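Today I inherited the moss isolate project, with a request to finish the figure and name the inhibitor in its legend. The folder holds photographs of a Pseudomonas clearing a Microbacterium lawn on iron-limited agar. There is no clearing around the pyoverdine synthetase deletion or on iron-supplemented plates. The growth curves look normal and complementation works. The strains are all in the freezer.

My instinct is to write "pyoverdine", but what would I see if the inhibitor were something else that relied on that pathway? The deletion would lose it, complementation would restore it, and iron would repress it. I would have exactly these photographs. I don't know how common that is, and the evidence for it is thin, but I can check this strain.

Above all, I need pyoverdine by itself. I'll purify it on C18 and inspect it by HPLC, since a contaminant could fool me. I'll measure what the isolate makes and bracket that level on the same lawn and agar, with solvent and iron-saturated controls. A faint halo from a huge dose won't count.

I also need to try separating pigment from clearing. I'll grow the isolate in several low-iron media and compare extracts on one agar. Lots of pyoverdine with no clearing would send me looking through fractions for another compound.

If ordinary amounts reproduce the clearing and activity stays with pyoverdine during purification, I'll name it. Today's legend says that inhibition needs the gene and low iron, and that the inhibitor is unknown.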